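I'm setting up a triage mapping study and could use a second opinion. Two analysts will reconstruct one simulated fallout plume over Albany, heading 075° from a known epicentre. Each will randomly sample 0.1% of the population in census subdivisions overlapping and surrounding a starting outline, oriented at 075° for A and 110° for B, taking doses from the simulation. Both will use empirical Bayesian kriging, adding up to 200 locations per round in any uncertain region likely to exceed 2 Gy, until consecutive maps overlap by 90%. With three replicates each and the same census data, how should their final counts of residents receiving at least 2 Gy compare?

The main thing to weigh is whether B's 35° error survives into the final map. Ten kilometres out, the two centrelines are about six kilometres apart, so B could initially miss much of a narrow plume's far end. However, the outline only determines where sampling starts. Every sampled dose comes from the same true plume, and kriging uses those doses and their coordinates, so misplaced samples correctly report little or no exposure.

For a large bias to persist, B would need to get almost no informative hits, or be prevented from sampling beyond the starting area. Both outlines share the epicentre, where the plume begins, and sampling whole overlapping and surrounding subdivisions broadens their common ground considerably. Around Albany, 0.1% should mean roughly a hundred to several hundred initial locations, making some exposed ones likely for both analysts. Later rounds can then go to any uncertain region likely to exceed 2 Gy, and up to 200 new locations per round is ample to pull B's map towards 075°.

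I also considered whether 90% overlap could stop B before that correction is complete. While the map is turning or extending substantially, consecutive versions should overlap poorly, keeping the process going. A thin distant tail could still be missed by either analyst, but it would shift the count greatly only if it contained a sizeable share of the exposed residents. That is more likely to cause an occasional low replicate than a consistent difference between analysts.

I would expect similar final counts of residents receiving at least 2 Gy, with the difference between A and B comparable to the scatter among their own replicates. B may have a poorer first map and need an extra round or so. Compare both with the simulation's true count as well, since they could agree while both trimming the plume's edges.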